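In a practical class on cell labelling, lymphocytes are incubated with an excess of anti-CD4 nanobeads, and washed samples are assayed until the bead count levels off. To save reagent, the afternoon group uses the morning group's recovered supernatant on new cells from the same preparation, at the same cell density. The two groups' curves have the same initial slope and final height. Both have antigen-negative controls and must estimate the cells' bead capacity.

The standard fit is appropriate. A first plateau can mislead when a suspension loses its small share of effective beads, and finding capacity then requires successive fresh doses. Here the used suspension labelled new cells just as quickly and heavily, so effective beads were still plentiful when the morning's binding stopped.

Subtract the antigen-negative counts at each time and fit b(t) = A(1 − exp(−kt)), where b is beads per cell and k is the rate constant. Check the residuals, then report A as capacity under these conditions, with its uncertainty.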